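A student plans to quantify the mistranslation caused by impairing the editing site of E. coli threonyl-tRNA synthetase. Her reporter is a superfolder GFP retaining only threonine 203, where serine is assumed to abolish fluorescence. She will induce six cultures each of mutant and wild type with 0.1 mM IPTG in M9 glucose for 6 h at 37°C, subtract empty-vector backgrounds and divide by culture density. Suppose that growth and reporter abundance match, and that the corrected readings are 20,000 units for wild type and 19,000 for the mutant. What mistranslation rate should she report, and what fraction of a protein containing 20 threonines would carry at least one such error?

She should report about 5% serine misincorporation per threonine codon above the wild-type level. Roughly 64% of molecules of a protein with 20 threonines would carry at least one such error.

Because growth and reporter abundance match, the lost fluorescence represents inactive molecules: 1 − 19,000/20,000 = 0.05. Wild-type errors are rare enough for this to approximate the mutant's total rate.

A substitution that preserved fluorescence, as alanine might, would be missed. To matter, though, it would have to occur at a frequency approaching that of serine. Threonyl-tRNA synthetase selects its substrate through an active-site zinc ion that binds the side-chain hydroxyl group. Serine has that group and slips through, which is why editing is needed. Alanine lacks it and is activated very poorly, and damaging the separate editing site does not relax that selection. Alanine therefore makes no meaningful difference to the estimate.

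If errors occur independently and at the same rate at each threonine, the error-free fraction is 0.95^20, or about 0.36. The remaining 64% contain at least one serine substitution, with an average of one per molecule across the whole population.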